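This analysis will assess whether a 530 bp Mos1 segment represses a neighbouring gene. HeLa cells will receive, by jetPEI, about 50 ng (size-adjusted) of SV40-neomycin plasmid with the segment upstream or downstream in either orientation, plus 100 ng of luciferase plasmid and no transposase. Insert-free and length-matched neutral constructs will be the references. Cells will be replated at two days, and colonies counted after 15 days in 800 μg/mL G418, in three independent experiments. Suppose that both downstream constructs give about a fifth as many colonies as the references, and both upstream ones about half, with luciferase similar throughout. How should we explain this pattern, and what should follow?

Because no transposase is supplied, each colony will represent a random integration followed by enough neomycin-resistance expression to survive G418. Fewer colonies could therefore mean less integration as well as less expression. For integration to explain the pattern, though, the segment would have to reduce it by up to fivefold, and by different amounts depending on which side of the gene it sits. That is unlikely for a short insert in otherwise matched plasmids. The neutral constructs account for size and spacing, and similar luciferase argues against unequal delivery, acute toxicity or general repression in trans.

Position and orientation are also informative. An upstream insert might interfere locally with the promoter, and a downstream one might disturb transcript processing, but such effects would usually be confined to one position or orientation. A reduction in all four arrangements is what we would expect of a silencer.

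We will therefore read the pattern as evidence that the segment represses the neighbouring gene in cis, independently of orientation and more strongly from downstream. The 80% and 50% reductions describe colony yield, and will not be quoted as equivalent falls in transcription, since survival depends on an expression threshold.

Next, we will measure neomycin mRNA per plasmid copy before selection, to learn whether repression begins early. Deletions in the downstream construct will then locate the active sequence, and ChIP will test whether it recruits repressive chromatin.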